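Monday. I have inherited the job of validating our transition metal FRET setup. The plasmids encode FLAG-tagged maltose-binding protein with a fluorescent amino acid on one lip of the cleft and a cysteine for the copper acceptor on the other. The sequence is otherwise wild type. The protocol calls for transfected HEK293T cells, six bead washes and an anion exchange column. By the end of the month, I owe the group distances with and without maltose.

All that cleaning does not guarantee me an empty pocket. Maltose binds with micromolar affinity and leaves quickly, but something from these cells seems to hold MBP closed through purification. My "open" distance could be around 8 Å too short. I will introduce W340A to loosen the pocket, then close the mutant with 10 mM maltose, which gives 97% occupancy at its Kd of 280 µM. The ligand is unidentified and the evidence is slim, so I want a titration that plateaus near the predicted change before I label anything open.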